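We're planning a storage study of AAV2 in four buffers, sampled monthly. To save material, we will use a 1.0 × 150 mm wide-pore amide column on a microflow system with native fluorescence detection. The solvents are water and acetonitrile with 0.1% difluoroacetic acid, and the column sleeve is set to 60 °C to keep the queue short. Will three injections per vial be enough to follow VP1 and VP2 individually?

The sleeve temperature matters more than the number of injections, so set it near 25 °C before the first time point. A narrower bore has the same HILIC chemistry: heat reduces retention, and part of VP1 gets counted as VP2. Their ratio may drop around twofold and their ranking may flip while triplicates look excellent.

Scaled to your bore, a starting flow is about 23 µL/min. After loading at 85% acetonitrile, try a 21-minute gradient from 64.5% to 58.5%, and budget for longer runs. VP3 precedes VP1 and then VP2. Give any minor peak between VP3 and VP1 its own window.

This setting is unproven on your hardware, so test one vial at 25, 45 and 60 °C. Fix the temperature by VP1/VP2 resolution after checking recovery and blanks.

Divide areas by tryptophan counts and scale the results to total 60. Treat these as relative estimates and compare selected vials by intact mass spectrometry. Without either good separation or that comparison, follow only the sum of VP1 and VP2.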